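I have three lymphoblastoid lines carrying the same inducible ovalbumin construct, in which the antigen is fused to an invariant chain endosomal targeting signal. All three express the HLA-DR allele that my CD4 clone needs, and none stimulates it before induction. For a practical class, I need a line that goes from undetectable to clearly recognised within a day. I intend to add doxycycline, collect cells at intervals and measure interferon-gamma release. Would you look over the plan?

Switching on the antigen and following recognition is the usual approach, and its flaw is that it can mistake slow protein accumulation for slow epitope supply. That happens with stable nuclear antigens, which feed class II gradually and can add days of lag. To measure their replenishment, one strips already presenting cells at pH 3.1 for 20 minutes on ice and watches recovery.

Your protein is sent directly to the endosomal compartments where class II is loaded. It does not have to build up a nuclear pool first, and you can reasonably expect recognition within roughly half a day. Go ahead with induction.

1. Seed the three lines at equal density while they are growing well. Keep an uninduced culture of each.
2. Add the same dose of doxycycline to each test culture. Collect cells at 0, 4, 8, 12, 24 and 48 hours, saving some to confirm expression by immunoblot.
3. Treat each collection with 1% paraformaldehyde for 10 minutes, followed by 0.2 M glycine for 10 minutes, and wash thoroughly. This holds presentation at the level reached when you harvested.
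4. Plate 100,000 fixed cells and 2,000 cells of the clone in replicate wells, then assay the supernatant for interferon-gamma 18 hours later.
5. Include a peptide dilution series on each line. This shows whether all three can stimulate the clone and where the readout saturates.
6. Subtract the signal from antigen-negative targets and plot the remainder against time since induction. Check that the uninduced cultures stay at background.
7. Choose the line that is reproducibly well above background by 24 hours, and repeat the run once under classroom conditions.

The exact onset depends on the construct and the sensitivity of the clone, so take your timetable from these curves. They measure the interval that your students will actually have to wait.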